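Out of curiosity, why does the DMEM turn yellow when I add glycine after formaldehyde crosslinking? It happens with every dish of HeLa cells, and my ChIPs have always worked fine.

The yellow is the phenol red in your DMEM reporting a drop in pH, and it's entirely normal. The reaction between glycine and formaldehyde releases acid:

1. At the pH of the medium, nearly all the glycine has a protonated amino group, which holds its proton fairly tightly, with a pKa of about 9.6.
2. Formaldehyde reacts with the small unprotonated fraction, forming hydroxymethyl adducts that are much weaker bases. As that fraction is used up, more glycine gives up its protons to replace it.
3. The usual 125 mM glycine and 1% formaldehyde (about 330 mM) release enough acid to overwhelm DMEM's roughly 44 mM bicarbonate. Phenol red goes orange just below pH 7 and is yellow by about 6.5.

The same chemistry underlies the classic Sørensen formol titration, in which amino acids are measured by adding formaldehyde and titrating the acid released. It also happens when you fix in PBS, where there's simply no indicator to show it.

There's no need to change your protocol or adjust the pH. Keep to your usual five minutes or so in glycine and go straight on to the cold PBS washes, since the colour change doesn't mean all the formaldehyde has been consumed. When you're working through a stack of dishes, it's a handy way to spot one you've missed.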